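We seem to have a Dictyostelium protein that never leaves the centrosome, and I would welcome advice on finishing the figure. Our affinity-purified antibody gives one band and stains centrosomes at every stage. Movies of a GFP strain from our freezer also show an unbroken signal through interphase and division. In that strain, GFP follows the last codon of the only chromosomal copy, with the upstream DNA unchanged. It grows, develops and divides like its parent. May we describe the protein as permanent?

Yes, go ahead. I would hesitate if your movies came from a strong promoter or a multicopy vector. An oversupplied protein can remain at centrosomes long after the native one would have left, and an antibody might echo that pattern by binding a permanent component of similar size. Agreement between those two would leave the question open.

Your fusion, though, is made from the gene's own locus and promoter in a healthy strain. There is no added expression to explain its persistence, so the movies support your conclusion without relying on the antibody. Some centrosomal proteins, especially structural ones, do stay all the time.

Finish the figure in the ordinary way. Show an interphase cell and a time series through division. Measure centrosomal fluorescence, subtract nearby cytoplasmic background, correct for bleaching, and plot the mean and standard deviation at each stage with the number of cells. Include the staining as a supporting panel, and describe the strain and its comparison with the parent in your methods. Then state that the protein is centrosomal throughout the cell cycle.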